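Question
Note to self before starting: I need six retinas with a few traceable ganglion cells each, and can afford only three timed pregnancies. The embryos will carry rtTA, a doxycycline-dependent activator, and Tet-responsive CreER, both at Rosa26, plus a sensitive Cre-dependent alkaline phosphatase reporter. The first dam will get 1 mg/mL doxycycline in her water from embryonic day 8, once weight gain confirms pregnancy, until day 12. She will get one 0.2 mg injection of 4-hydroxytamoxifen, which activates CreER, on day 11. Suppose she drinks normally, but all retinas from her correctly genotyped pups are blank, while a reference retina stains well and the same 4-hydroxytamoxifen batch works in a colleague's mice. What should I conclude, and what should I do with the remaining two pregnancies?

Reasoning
Let's trace what a count of zero requires. For one ganglion cell to appear, doxycycline must reach the embryo, rtTA must switch on the Tet promoter, CreER must be present when the injection arrives, and the recombined reporter must stain. Any broken link gives the same blank retina.

The reference retina makes staining failure unlikely, and your colleague's mice clear the drug batch. Normal drinking argues against poor intake, and doxycycline crosses the placenta, so three days should suffice for delivery. Day 11 isn't too early either, because recombination in retinal progenitors is inherited by their descendants.

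Could 0.2 mg simply be too little? It is a low dose, and one injection can go astray, so that survives. But each retina offers thousands of progenitors and the reporter is sensitive. A whole blank litter makes me wonder whether there was much CreER to activate, in which case more 4-hydroxytamoxifen would gain little and could endanger the pregnancy.

That leaves a link none of your controls tests, which is whether the Tet promoter can still respond on day 8. Rosa26 is broadly active, but that doesn't guarantee that a separate promoter inserted there stays open. I know from general mouse biology that idle Tet promoters are prone to silencing, and that extensive DNA methylation is laid down around implantation. Waiting for weight gain leaves yours idle throughout that window. Earlier transcription might keep it accessible, although that is a hypothesis which the blanks cannot prove.

Starting earlier mostly costs some doxycycline given to females that turn out not to be pregnant. Recombination should still depend largely on the injection, and if labeling becomes too dense, you have a dose to turn down.

So I'd conclude that this schedule failed, with promoter silencing my leading suspect, held with moderate confidence. Give the second dam the same doxycycline from the morning of the plug through day 12, keeping the 0.2 mg injection on day 11. Delay the third mating until you have stained those retinas, then adjust its injection to the density you see.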